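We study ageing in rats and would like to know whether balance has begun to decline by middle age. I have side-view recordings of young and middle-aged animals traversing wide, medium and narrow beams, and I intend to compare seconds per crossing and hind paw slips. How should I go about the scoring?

Start with posture, because a mildly impaired animal may crawl across without losing time. Using coded recordings, score every attempt as walking (belly lifted, paws on top), crawling (dragging or hugging the beam) or failing (falling, jumping or being rescued). Divide each rat's walks by its total attempts. Compare ages on that fraction, then on seconds and slips within styles, at all three widths, as only the medium or narrow beam might separate them. The evidence comes from mice and varies between laboratories, so test whether your rats crawl and walk a given beam equally fast.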